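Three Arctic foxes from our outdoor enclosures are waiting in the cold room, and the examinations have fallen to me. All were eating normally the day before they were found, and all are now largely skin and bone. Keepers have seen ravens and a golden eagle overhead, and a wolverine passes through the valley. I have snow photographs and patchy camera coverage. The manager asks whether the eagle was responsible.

The natural first move is to search for wounds that bled and stop there. But eagles and ravens can strip a fox within hours, wounds included, so I would risk missing real kills. What might last? If the fox bit back, it could still be holding feathers.

So the mouth comes first, before I move or skin the head. I'll write down whether the jaws are closed, since material behind closed jaws is less likely to have entered after death. Then I'll open them and go over the teeth, cheeks, tongue and back of the throat. I'll photograph feathers where they lie, take them with clean forceps and store them dry, away from any gathered off the snow. I'll save foreign hair too, though its value is untested.

Next I'll sample wound margins for DNA, and only then skin the head, neck and forequarters. The back of the neck and the shoulders deserve the most time, including the underside of loose skin. I'm looking for punctures ringed by hemorrhage. Paired canine marks with crushing would suggest a mammal.

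I'll inspect the skull, remembering that an eagle can leave it whole. I'll also check the ribs for tooth marks before suspecting the wolverine, because eagles sever ribs as they eat. Either way, ribs and clean bones only tell me who fed.

Feathers must go to a specialist or for DNA identification, as they could belong to a raven or a bird the fox ate.

If talon wounds bled, I'll write "eagle predation." If the mouth holds eagle feathers and nothing implicates another killer, I'll write "probable eagle predation." With only feeding signs, I'll write "undetermined." An empty mouth won't clear the eagle, and good fat would only argue against starvation.

Nobody knows how often these signs mislead, so I'll compare each verdict with tracks, struggle marks and footage, and give the manager totals with and without probable cases.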